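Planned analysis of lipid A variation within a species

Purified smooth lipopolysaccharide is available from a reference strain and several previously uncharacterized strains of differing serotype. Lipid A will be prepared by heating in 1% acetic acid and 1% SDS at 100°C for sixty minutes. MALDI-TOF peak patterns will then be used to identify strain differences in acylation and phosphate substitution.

One recipe may not suit every strain: some can need about quadruple the acid, SDS and time, and spectra barely register uncleaved material. No strain therefore enters the comparison until silver-stained SDS-PAGE shows that treatment removes its O-antigen ladder, judged against an equal untreated load. Otherwise, both reagents rise to 2%, then 4% as needed, with hourly gel samples through four hours. We adopt the least severe conditions that work. Any such change requires a matching spectrum from separately purified material hydrolyzed another way (1 M acetic acid, 100°C, 1.5 to 4 hours).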